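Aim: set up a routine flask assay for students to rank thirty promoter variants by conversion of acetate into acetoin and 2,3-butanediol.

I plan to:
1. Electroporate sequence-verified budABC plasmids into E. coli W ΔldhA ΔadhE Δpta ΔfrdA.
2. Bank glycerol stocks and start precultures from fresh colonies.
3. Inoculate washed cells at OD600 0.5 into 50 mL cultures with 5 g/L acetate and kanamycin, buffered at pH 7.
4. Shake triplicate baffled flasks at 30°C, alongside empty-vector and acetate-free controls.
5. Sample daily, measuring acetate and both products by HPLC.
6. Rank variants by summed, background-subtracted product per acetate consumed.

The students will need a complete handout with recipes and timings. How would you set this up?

Deleting pta removes one route for acetate assimilation, but acetyl-CoA synthetase remains, so uptake should be possible, if slower. Buffering at pH 7 limits acetate toxicity, and summing both products handles shifts between them caused by aeration.

Precursor supply is more troubling. Butanediol assays normally use sugar, which floods the cell with pyruvate. Acetate must reach pyruvate through the glyoxylate shunt and decarboxylation of four-carbon acids, while also supplying energy. Acetolactate synthase needs two pyruvates and binds them fairly weakly. Cells could therefore consume acetate yet make almost no product, leaving students to rank noise. Aspartate could help by feeding the four-carbon pool directly.

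For the handout, a starting recipe per litre is 6.8 g anhydrous sodium acetate, 6.8 g Na₂HPO₄, 3 g KH₂PO₄, 1 g NH₄Cl, 0.5 g NaCl and 21 g MOPS, adjusted to pH 7. Add trace elements, 2 mM MgSO₄, 0.1 mM CaCl₂ and 50 mg/L kanamycin, then filter-sterilize. Students streak stocks on day one and start overnight LB-kanamycin precultures on day two. On day three, they wash twice, inoculate 50 mL at OD600 0.5 and shake at 30°C and 200 rpm. They filter 1 mL for HPLC immediately and daily for roughly four days.

Signal failure on acetate alone seems likely enough to justify two changes. First, add roughly 10 mM aspartate to all flasks, including each variant's acetate-free control, and describe the score as acetate-dependent yield, since some product carbon may come from aspartate. Second, because this rescue is uncertain, pilot a presumed weak, medium and strong promoter with and without the supplement. Finalize the handout only once product clearly exceeds background and separates those variants.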